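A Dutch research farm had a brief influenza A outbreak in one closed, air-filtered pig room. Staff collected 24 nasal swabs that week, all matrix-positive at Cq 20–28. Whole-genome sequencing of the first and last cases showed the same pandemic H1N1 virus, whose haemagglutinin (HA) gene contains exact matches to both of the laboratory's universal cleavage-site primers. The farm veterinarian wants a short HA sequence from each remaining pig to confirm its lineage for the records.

**1. Is the existing universal pair a sensible choice?**

Yes. Such pairs can fail on most European swine swabs when they were validated mainly on avian viruses and fit the pigs' lineages poorly. A survey of unknown field viruses would therefore call for a pool with one pair per lineage. Here the virus has been sequenced and both binding sites match exactly. A brief outbreak in a closed room, with the same virus at its start and end, gives no reason to expect another lineage. Designing a pool would add cost and delay without improving the fit.

**2. How should the laboratory process the swabs?**

First, set up the usual one-step RT-PCR with the universal pair, using its established concentrations and cycling programme. Include RNA from a sequenced case as the positive control, along with an extraction blank and a no-template control.

Second, run the products on a gel. Confirm that the bands have the expected size and that the negative controls are clean.

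Third, purify the products and sequence them in both directions. Trim away the primers and any poor-quality bases.

Finally, compare each read with the outbreak sequence and with swine lineage references, and record its subtype and lineage.

**3. What should the staff expect, and what can they conclude?**

With matching primers and these viral loads, most swabs should give a readable sequence. An isolated failure calls for the ordinary checks of extraction, inhibition and pipetting, followed by a repeat. Primer fit would need another look only if strong samples repeatedly failed for HA while another segment amplified from the same RNA.

A matching read confirms that the pig carried pandemic-lineage H1, which answers the veterinarian's question. The fragment is too short to assign a fine clade or show which pig infected which, and Sanger sequencing can overlook a minor second virus.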